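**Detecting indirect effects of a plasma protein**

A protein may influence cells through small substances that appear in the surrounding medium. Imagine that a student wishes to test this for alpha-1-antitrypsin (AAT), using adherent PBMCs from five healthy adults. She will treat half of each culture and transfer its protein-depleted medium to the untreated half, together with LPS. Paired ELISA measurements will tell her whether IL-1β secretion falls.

Use native Zemaira, exchanged into PBS and protected from oxidation. Expose cells to 4 mg/ml in serum-free RPMI for 30 minutes, and remove intact AAT with a 3 kDa filter. Recipient cells then receive the filtrate and 1 µg/ml LPS for six hours. Filtrate from PBS-treated cells supplies the baseline, and filtrate from AAT without cells checks for carryover.

Although purified proteins are commonly treated as interchangeable at equal concentration, here the source decides the outcome. Native Zemaira filtrate leaves secretion at roughly half to three quarters of baseline. With Prolastin, recombinant AAT, affinity-purified AAT or oxidized Zemaira, secretion is not detectably lowered.

The favored explanation is that a manufacturing step frees the protein's only cysteine, Cys232. An oxidation-sensitive conformation or co-purified protein has not been excluded, however, so abundant thiols do not certify a product.

A proposed replacement should be piloted alongside Zemaira in several donors with both controls. Until it gives consistent suppression beyond replicate variation, with an inactive cell-free control, the student should work with native Zemaira.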